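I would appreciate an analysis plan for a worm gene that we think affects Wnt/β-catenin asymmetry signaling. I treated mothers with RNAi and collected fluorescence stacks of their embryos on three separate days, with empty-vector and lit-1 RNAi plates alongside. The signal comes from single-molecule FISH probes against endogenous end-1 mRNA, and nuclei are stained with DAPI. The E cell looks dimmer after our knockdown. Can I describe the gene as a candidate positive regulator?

Yes, provided the decrease survives ordinary quantification. Direction becomes doubtful with the multicopy POPTOP reporter in the L4 somatic gonad, where a synthetic array can brighten with nuclear POP-1 even when an activator is lost. Your probes detect transcripts from a native, established Wnt target. There is no array between the pathway and your measurement, so lower expression can be read as lower target output.

1. Stage the embryos by counting nuclei. Expression of end-1 is brief, so compare matching stages to avoid mistaking a delay for a decrease.
2. Hide the treatment labels, identify E by position, and outline it through the stack.
3. Count spots using the same detection criteria for all conditions within a batch. Treat bright nuclear transcription sites separately. Where spots overlap, divide background-subtracted total intensity by the intensity of a single spot.
4. Divide each embryo's count by the mean for stage-matched empty-vector embryos from the same day.
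5. Average those ratios within each day, and report the effect and its uncertainty with days as the replicates.
6. Check the lit-1 controls you already collected, which should show reduced end-1. Labs have had mixed results with Wnt readouts, and RNAi strength varies, so this confirms that your own assay detects a loss of signaling.
7. Repeat with a nonoverlapping RNAi fragment or a mutant, and probe an unrelated early zygotic transcript to exclude a general transcription defect.

If end-1 falls reproducibly while the unrelated transcript holds steady, report that the gene promotes end-1 expression and is a candidate positive regulator of the pathway. Keep the word "candidate," because end-1 also receives input from the SKN-1 cascade, and placing the gene will take later genetic work. You do not need POP-1 imaging or seam cell counts to trust the direction of this change.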